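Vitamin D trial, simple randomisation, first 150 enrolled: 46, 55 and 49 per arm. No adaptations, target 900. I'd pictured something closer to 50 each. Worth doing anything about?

No, that's ordinary variation for simple randomisation. Assuming 1:1:1 allocation, each arm's count at 150 has a standard deviation of about 5.8, and your largest departure from 50 is only 5. You'd see a split at least this uneven about two times in three.

By 900, expect each arm to be within about 28 of 300 roughly 95% of the time. The gaps may grow in absolute terms while shrinking proportionally, and the effect on power is negligible.

Carry on with the current scheme and planned analysis. Don't steer recruits towards the smaller arms, since that makes allocation more predictable, and keep running totals by arm away from recruiting staff. If you want tighter balance in a future trial, use permuted blocks of randomly varying size, such as 6 and 9.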